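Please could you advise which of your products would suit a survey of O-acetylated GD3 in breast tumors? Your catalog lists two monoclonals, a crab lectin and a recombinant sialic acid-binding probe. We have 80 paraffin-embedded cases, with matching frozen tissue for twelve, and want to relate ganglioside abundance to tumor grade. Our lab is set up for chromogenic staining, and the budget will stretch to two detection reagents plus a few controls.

We would recommend a monoclonal against 9-O-acetyl-GD3, used on your twelve frozen cases first. The alcohols and xylene used in paraffin processing extract much of the ganglioside, so none of the four reagents can be relied on to measure its abundance in your 80 blocks, and antigen retrieval cannot restore it.

Choose the monoclonal with the better frozen-section and TLC validation, checking whether it recognizes the 9-O-acetyl (CD60b) or 7-O-acetyl (CD60c) form. For your second reagent, an antibody to unmodified GD3 would show whether staining simply follows the precursor. The other monoclonal is the better purchase if it covers a second form you need. The lectin and recombinant probe recognize sialic acids on other carriers too, including mucins, so their staining cannot be assigned to GD3.

Cut 5 to 8 µm cryosections and fix for ten minutes in cold, neutral 4% formaldehyde, avoiding alcohols, detergents and retrieval. Quench with aqueous peroxide, titrate the primary at around 5 to 20 µg/mL overnight at 4°C, and detect with an HRP secondary and DAB. Many of these antibodies are IgM, which your usual polymer kit may detect poorly.

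Include a matched isotype, a frozen pellet of known positive melanoma cells, and an adjacent section treated with 0.1 M sodium hydroxide for 20 to 30 minutes, which should abolish O-acetyl-dependent staining. Use charged slides, as alkali loosens sections. Some CD60b monoclonals also bind glycoproteins, which the alkali control cannot rule out. Their contribution in breast tumors is uncertain, so extract another section with chloroform and methanol before staining. Signal that survives is probably protein-bound. Record tumor cell H-scores blind to grade, and confirm by TLC immunostaining of lipid extracts from a few frozen cases before claiming ganglioside abundance.

Twelve cases will support only an exploratory comparison, so stain their matching paraffin sections before deciding about the remaining 68. Proceed only if the signal is alkali-sensitive and tracks the frozen scores, and even then report it as immunoreactivity, since it may be protein-bound. If it fails, as is likely, seek more frozen cases from a biobank. The blocks could still support a later survey of GD3 synthase (ST8SIA1), although that would not measure O-acetylation.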